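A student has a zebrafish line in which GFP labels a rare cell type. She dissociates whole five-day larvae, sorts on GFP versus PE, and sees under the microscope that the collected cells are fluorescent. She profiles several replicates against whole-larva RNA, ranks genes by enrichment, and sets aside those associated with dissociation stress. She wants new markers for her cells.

**1. Why can she not simply take the top ten genes?**

They may belong to another organ. Digestive cells can enter the gate through autofluorescence or weak reporter activity. Either kind can look fluorescent under the microscope, and both recur in every replicate.

For a gene exclusive to one cell type, enrichment is approximately (s·x + b)/(r·x + b). Here s and r are that type's shares of sorted and reference RNA, x is expression within it, and b is background. Abundant transcripts approach s/r, while modest ones are compressed towards one. If pancreas supplied 4% of sorted RNA and 0.2% of the reference, its enzymes would approach 20-fold enrichment, potentially beating both real markers and stress genes.

**2. How should she choose candidates instead?**

She should annotate the leading genes by tissue of origin, treat any block of one organ's products as suspected co-sorting, and flag genes that track that block across replicates. Next, she should locate known, tissue-restricted markers of her cells and let their positions set the search depth, even if that means reading hundreds of rows. Weak enrichment of a widely expressed gene does not mean her cells lack it. Pancreatic dominance is not inevitable, and this inspection shows whether to suspect it.

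**3. What should she do at the bench?**

She should test candidates across that range by in situ hybridization in intact larvae, expecting many to be inconclusive. Stress-like candidates deserve a check before rejection. Running qPCR on sorted RNA would only reproduce any contamination.

Before sorting again, she should run reporter-negative siblings through the same gate. Their positive-event rate divided by the transgenic rate estimates the autofluorescent share, and an appreciable share calls for tighter gating. She should also image the viscera for GFP and assay a pilot sort for elastase, trypsin and chymotrypsinogen. If these are enriched, she should remove the viscera or require a second label. These precautions are reasoned rather than proven, so she should repeat the pilot afterwards.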